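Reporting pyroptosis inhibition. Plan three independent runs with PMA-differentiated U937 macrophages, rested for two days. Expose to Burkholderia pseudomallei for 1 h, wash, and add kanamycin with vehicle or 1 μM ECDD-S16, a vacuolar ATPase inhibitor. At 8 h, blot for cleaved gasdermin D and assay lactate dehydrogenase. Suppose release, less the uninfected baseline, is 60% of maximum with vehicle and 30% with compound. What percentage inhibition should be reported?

Lactate dehydrogenase escapes from any ruptured cell, so it is worth asking whether ECDD-S16 could itself kill enough macrophages to distort the comparison. Sustained vacuolar ATPase blockade can be toxic, but that usually develops over a day or more, and these rested, non-dividing cells see the compound for only about seven hours. The direction also matters. Lysis caused by the drug would add to release in the treated wells, making protection look smaller. To produce a false halving, it would have to remove a large share of the cells without their enzyme reaching the medium. That is unlikely here, because the compound goes on after the wash, so anything released from then on stays in the well. Toxicity is therefore no reason to adjust the figure.

The baseline has already been subtracted, so inhibition relative to vehicle is (60 − 30)/60 × 100. Calculate this for each run and give the mean and standard deviation, with a weaker cleaved gasdermin D band supporting the attribution to pyroptosis. **Report 50% inhibition of infection-induced lactate dehydrogenase release.**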